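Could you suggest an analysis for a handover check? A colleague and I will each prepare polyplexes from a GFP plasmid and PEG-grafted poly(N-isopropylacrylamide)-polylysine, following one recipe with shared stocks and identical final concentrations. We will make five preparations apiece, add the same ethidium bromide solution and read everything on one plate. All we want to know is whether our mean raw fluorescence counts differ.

You can compare the counts as they come. Such copolymers can dim ethidium without DNA, which may distort condensation percentages calculated with a dye-only blank. You want a difference at one polymer concentration, so any shared blank cancels.

Alternate your samples across the plate, and keep dye incubation time and gain constant. Average any repeated wells to give one value per preparation. Then subtract your colleague's mean from yours and calculate a 95% Welch confidence interval. Go ahead with your usual controls, and report that difference in counts.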